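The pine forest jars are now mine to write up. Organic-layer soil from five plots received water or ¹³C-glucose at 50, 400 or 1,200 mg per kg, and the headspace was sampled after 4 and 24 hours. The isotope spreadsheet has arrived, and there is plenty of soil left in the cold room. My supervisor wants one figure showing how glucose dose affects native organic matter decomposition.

That figure needs two panels. Glucose-fed microbes may respire less native carbon yet mineralise several times more nitrogen, especially at high doses. Evidence is slim, so I'll test our soil.

I'll repeat the gas jars beside matching jars lightly labelled with ¹⁵NH₄Cl, extracted at 0, 4 and 24 hours. Using ammonium-N (M), its ¹⁵N excess (E) and time (t), I'll calculate gross mineralisation as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Both panels will show amended minus control. Should carbon go down and nitrogen up, my caption will say "decoupled", because "slower decomposition" could be backwards.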